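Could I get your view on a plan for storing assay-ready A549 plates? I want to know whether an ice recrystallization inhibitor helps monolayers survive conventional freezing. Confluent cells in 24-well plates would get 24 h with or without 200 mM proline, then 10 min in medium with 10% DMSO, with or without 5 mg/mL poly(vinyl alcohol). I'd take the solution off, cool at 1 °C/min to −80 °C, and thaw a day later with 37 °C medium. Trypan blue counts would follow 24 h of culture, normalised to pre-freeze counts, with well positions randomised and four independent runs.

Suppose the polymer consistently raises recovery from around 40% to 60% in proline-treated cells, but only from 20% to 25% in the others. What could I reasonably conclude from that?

You could conclude that poly(vinyl alcohol) improves recovery of frozen A549 monolayers, and helps more after proline pretreatment. It adds 20 percentage points with proline and 5 without, or 1.5-fold against 1.25-fold, so the benefit is larger on either scale.

I wonder about proline slowing growth, since fewer cells going in could affect the comparison. But you normalise to pre-freeze counts, and wells with and without polymer share the same pretreatment, so that wouldn't create the polymer's benefit. Counting after 24 hours also lets most delayed death play out, so you aren't just scoring doomed cells with intact membranes. Ice nucleation will vary between wells, but with randomised positions and four independent runs, that should add scatter without favouring one treatment.

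The pattern fits proline preparing the cells for freezing stress while the polymer limits ice growth, although counts alone don't establish that mechanism. I'd test the interaction with run as a blocking factor and take the combination forward, since it triples recovery over DMSO alone.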